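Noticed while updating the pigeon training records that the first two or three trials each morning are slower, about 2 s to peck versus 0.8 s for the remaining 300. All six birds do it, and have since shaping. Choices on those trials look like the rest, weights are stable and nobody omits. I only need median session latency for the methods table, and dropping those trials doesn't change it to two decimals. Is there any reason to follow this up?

No, this looks like ordinary warm-up. A few slow trials while the birds settle into the chamber are common, and the pattern is the same in all six and has been there since shaping. With normal choices, stable weights and no omissions, nothing points to a problem with health, motivation or the apparatus.

Two or three trials are about 1% of a session, and the median is unchanged without them, so I'll keep every trial and label the table entry "median latency to peck, all trials". There is no need for an exclusion rule or an extra analysis.

I'll put one line in the training records saying that the first two or three trials typically take about 2 s versus 0.8 s thereafter, so the next person knows it is normal for these birds. It would only deserve another look if the slowing began to extend further into the session or came with omissions or weight changes. The methods table can go ahead as it is.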